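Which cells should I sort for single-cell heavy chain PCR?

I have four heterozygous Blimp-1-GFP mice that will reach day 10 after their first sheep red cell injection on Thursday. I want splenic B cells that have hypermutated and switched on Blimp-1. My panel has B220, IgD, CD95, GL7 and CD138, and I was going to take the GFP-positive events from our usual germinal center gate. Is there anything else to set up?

Best answer: Change the gate. Germinal center cells seem to shed GL7 as Blimp-1 climbs, so requiring GL7 loses mutated cells that are further along. Display all B220-positive, IgD-low, CD95-positive cells as GL7 against GFP. Take the GL7-positive cells with either dim or bright GFP. Where GL7 is low or absent, take only the bright ones. The dim cells there are mostly germline, which is why simply ignoring GL7 also fails. Evidence on that dim group is thin, so sequence a few alongside the cells you keep.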